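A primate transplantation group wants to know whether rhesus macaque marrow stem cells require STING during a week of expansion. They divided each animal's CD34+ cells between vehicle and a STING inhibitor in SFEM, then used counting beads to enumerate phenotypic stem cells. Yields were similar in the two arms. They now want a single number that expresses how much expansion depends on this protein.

The usual estimate is R = treated count / vehicle count, but R can stay near one even when a pathway matters.

Consider a simple model. Interferon-related signaling comes from a basal source b and from culture cytokines c. Yield follows a function f that plateaus over the relevant range. Blocking a fraction q of the basal source gives R = f((1 − q)b + c) / f(b + c).

Albumin-containing SFEM encourages differentiation and inflammatory cytokine release. If c alone reaches the plateau, R equals one even at q = 1, so escalating the dose reveals nothing. Lowering c exposes the contribution of b, and albumin-free polyvinyl alcohol (PVA) medium offers a way to lower it.

Therefore, run both arms in both media for every animal, choosing the dose in PVA. Calculate D = log(R in PVA) − log(R in SFEM), and test its mean against zero. Negative values indicate greater sensitivity in PVA.

Compensation remains an unproven explanation drawn from mouse cells. Verify that macaque cells grow and release fewer cytokines in PVA, and measure free drug, because albumin binding could also make D negative.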